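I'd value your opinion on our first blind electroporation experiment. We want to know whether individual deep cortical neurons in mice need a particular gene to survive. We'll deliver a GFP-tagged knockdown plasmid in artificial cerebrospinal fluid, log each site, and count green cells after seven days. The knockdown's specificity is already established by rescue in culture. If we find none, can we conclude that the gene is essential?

Reviewers will ask about off-target effects, which your rescue addresses.

My concern is that your readout is absence, and delivery itself could produce it. A temporarily perforated cell is exposed to its carrier fluid, and one resembling extracellular fluid may upset its internal ion balance.

That mechanism is speculative, but in mouse cortex your carrier can give no labelling even with a harmless plasmid, despite normal contacts. You could declare a dispensable gene essential.

So no, and you should switch to potassium gluconate internal solution. Mix 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Stop each approach at an 8–10% resistance increase, and require spontaneous or evoked spikes. Establish that a non-targeting plasmid labels cells in this solution, then compare the knockdown's yield against it.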